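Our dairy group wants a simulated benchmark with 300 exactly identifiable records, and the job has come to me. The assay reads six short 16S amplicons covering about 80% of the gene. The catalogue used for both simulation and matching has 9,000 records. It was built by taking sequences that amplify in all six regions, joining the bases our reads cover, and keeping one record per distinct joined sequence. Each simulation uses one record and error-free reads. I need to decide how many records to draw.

My first thought is to draw 300 without replacement. Is there any reason to draw more?

There would be if the records were whole genes from an unclustered database. Those often differ from a close neighbour only at bases the assay never reads, so distinct records give identical data. With a panel like this against Greengenes, I would expect only about two fifths to be unique, and I would count that fraction and enlarge the draw accordingly.

Our catalogue, however, was deduplicated on exactly the bases we sequence. Any two records must differ somewhere in the reads, and every record amplifies in all six regions. No record contains an unread stretch in which its only difference from another could hide. With one record per simulation and no read errors, each result matches exactly one catalogue entry.

The uniquely identifiable fraction is therefore one by construction, and a margin would only add work. I will draw 300 different records, save the random seed, generate their reads and score the matches by catalogue identifier as usual.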